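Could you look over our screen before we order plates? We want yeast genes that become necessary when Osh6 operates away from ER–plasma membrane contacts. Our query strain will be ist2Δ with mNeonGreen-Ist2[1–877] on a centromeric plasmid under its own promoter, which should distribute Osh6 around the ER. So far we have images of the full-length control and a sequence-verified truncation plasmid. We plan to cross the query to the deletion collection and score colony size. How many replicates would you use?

Settle the query strain before the replicates. That truncation can mislocalize and apparently aggregate, so you might simply screen for interactions with Ist2 loss. Its disordered tail seems to need both ends anchored. Prenylation rescues it, but returns it to contacts. Pilot several grafts of residues 704–761 onto a well-behaved ER protein, with an ER-side spacer, bearing in mind that this design is untested. Experience differs between labs, so image your truncation alongside them. Cross only a strain showing a nuclear ring, no recurring stray puncta, and binding-site-dependent Osh6 recruitment.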